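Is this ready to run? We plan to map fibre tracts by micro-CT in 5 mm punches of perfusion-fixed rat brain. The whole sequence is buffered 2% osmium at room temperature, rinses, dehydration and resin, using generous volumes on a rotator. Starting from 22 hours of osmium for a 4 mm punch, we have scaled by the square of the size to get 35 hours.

Decay of the centre during such a long soak is the obvious concern, but perfusion will already have fixed it. What catches my eye is that you are extending a bath to reach the core, which also extends the exposure of the surface. That causes trouble when a solution takes away stain laid down earlier. A separate ferrocyanide bath, for example, can strip osmium from the outside inward, and would make outer tracts look falsely faint. It needs validated or separately tested timing.

Your sequence contains no such bath. The step you are lengthening deposits metal, so the surface stays stained while the centre catches up, and osmium penetration does roughly follow the square law. Multiplying 22 hours by (5/4)² gives a little over 34 hours. Run the 35 hours in 2% osmium, then rinse, dehydrate and embed as planned.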